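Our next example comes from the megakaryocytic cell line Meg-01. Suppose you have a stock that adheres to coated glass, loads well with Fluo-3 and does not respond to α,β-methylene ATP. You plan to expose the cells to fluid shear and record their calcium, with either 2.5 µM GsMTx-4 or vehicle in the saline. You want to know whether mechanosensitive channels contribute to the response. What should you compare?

Recall why this peptide needs care in thrombus experiments. Besides inhibiting mechanosensitive channels, it reduces calcium responses through P2X1 by about 40% in washed platelets. P2X1 supports thrombus growth in whole blood, so some of the shrinkage you see there might come from that second target. For that job we add two arms, the P2X1 antagonist NF449 alone and NF449 with the peptide.

Now look at the description of our cells. They do not respond to α,β-methylene ATP, which is the agonist we use to reveal P2X1. These Meg-01 cells have no functional P2X1, so the peptide cannot lower their signal by inhibiting it. Adding NF449 would double your work to exclude something that is already excluded.

So use the ordinary design. Take cells from the same passage, give them vehicle or GsMTx-4, apply identical shear, and measure the calcium rise above baseline. Repeat with independent cultures. Express the reduction as a percentage of the vehicle response, and read a consistent drop as support for mechanosensitive channel involvement.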